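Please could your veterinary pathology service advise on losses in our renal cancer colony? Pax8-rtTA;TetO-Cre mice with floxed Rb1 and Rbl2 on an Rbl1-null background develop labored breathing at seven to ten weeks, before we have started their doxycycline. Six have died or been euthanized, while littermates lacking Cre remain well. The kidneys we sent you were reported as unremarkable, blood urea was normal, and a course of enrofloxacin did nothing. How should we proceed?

We would first suspect an overgrown thymus compressing the lungs. Pax8-rtTA;TetO-Cre mice can recombine in thymic epithelium without doxycycline, even when the target organ shows no leak. Losing Rb family function there releases E2F, raises Foxn1 and drives proliferation that can be fatal at about this age. The leak may vary between colonies, so it needs confirming in yours. Healthy Cre-negative littermates argue against infection, and your results make renal failure unlikely.

Please submit the next affected, never-induced mouse whole, freshly euthanized and chilled but not frozen, with a Cre-negative littermate. Avoid cervical dislocation, which damages the area we need to see. We would look for these lesions:

- An enlarged thymus should be apparent on opening the chest. We would weigh both thymi and stain for keratin to distinguish epithelial overgrowth from lymphoma.
- A thyroid mass compressing the trachea is our next candidate, since Pax8 is a thyroid lineage gene and Rb loss also predisposes to C-cell tumors. The larynx, trachea and thyroid should be fixed together, and thyroglobulin and calcitonin staining will distinguish the origins.
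- Lung tumors, particularly neuroendocrine ones, may only show in sections of formalin-inflated lungs.

If those sites are clear, we would examine the nasal passages, pituitary, brain, heart and liver. Freeze some thymus and any other mass, plus kidney and ear, for PCR of the recombined Rb1 and Rbl2 alleles. Deletion concentrated in the lesion supports local leak, whereas deletion everywhere suggests germline or early embryonic recombination. The thymic band may be faint because thymocytes dilute the epithelial DNA.

Meanwhile, stop the enrofloxacin in agreement with your attending veterinarian. Check carriers daily from five weeks, feel for neck swellings, and euthanize promptly if breathing becomes labored. Exclude accidental doxycycline exposure through shared hoppers, bottles, bedding or the dams' feed.

Your breeding records may identify the remedy. If TetO-Cre mice lacking rtTA also fall ill, as we would expect, the Cre transgene leaks by itself and needs replacing. If both transgenes are required, suspect stray doxycycline or basal rtTA activity. One functional Rbl1 allele is unlikely to prevent thymic overgrowth, so keep a wild-type Rb1 allele in Cre-positive breeders. Changing the doxycycline dose or timing cannot stop the leak, although earlier induction and endpoints may let you study early renal lesions. For longer experiments, validate a tamoxifen-inducible renal driver such as Ksp-CreERT2, including the thymus of untreated reporter mice, or use intrarenal viral Cre in mice lacking TetO-Cre.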